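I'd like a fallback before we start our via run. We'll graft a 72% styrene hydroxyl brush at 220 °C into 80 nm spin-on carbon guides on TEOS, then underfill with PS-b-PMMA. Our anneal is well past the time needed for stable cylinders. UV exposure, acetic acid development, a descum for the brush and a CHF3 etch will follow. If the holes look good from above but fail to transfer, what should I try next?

Most people would anneal longer, but you already have ample time there. I'd look at your reliance on one graft to prepare both a wall and a chemically different floor. The two can come out wanting opposite blocks. You might hope that a floor which likes the core block would anchor the core, but it can take a layer of its own instead, and the blocks tied to that layer form a barrier over it.

In your stack, that would put PS between the developed cylinder and the TEOS. Your descum could be short by about a factor of ten, and you'd be tempted to rework a perfectly good oxide etch.

This brush can leave TEOS PMMA-wetting while making carbon PS-wetting, perhaps because it grafts less densely on oxide. So look first for a PS plug tens of nanometres thick, using cross-sectional TEM just after development. More acetic acid won't shift it. Use directional oxygen plasma for the measured thickness divided by your in-hole rate, plus overetch, making sure you keep enough mask. Then run the CHF3 step, strip, and check opening and diameter in the oxide. A thick plug needn't cost you the shrink. If the mask can't stand that much plasma, try making the floor neutral or PS-wetting, which should leave little residue, although only simulations support that so far.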